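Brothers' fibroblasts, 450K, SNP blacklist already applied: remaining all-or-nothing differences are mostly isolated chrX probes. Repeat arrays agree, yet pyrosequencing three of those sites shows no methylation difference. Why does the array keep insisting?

Most likely the array is reading a sequence variant your blacklist missed. Brothers can inherit different maternal X alleles, and with only one X each, a probe artefact looks all-or-nothing and replicates perfectly.

First count your blacklist's entries by chromosome. The Chen 2013 SNP list omits X, although its cross-reactive companion covers it. If yours has few or none, refilter with a recent annotation, expecting roughly 150 to 180 X probes at allele frequencies above 1%.

If your three sites survive, check raw intensities, then Sanger sequence unconverted DNA across the probe footprints to distinguish:

1. A rare variant near the probe's 3' end or at a type I extension base, which weakens signal or switches its colour. SeSAMe can correct colour switches; otherwise mask the probe.
2. An indel or deletion, which can leave only background in one brother. Mask these using pOOBAH.
3. Cross-hybridisation to a locus that differs between them. Suspect this if their sequences match, and exclude listed cross-reactive probes.

Trust the pyrosequencing if it resolves methylated and unmethylated controls, and prioritise differences supported by neighbouring CpGs.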